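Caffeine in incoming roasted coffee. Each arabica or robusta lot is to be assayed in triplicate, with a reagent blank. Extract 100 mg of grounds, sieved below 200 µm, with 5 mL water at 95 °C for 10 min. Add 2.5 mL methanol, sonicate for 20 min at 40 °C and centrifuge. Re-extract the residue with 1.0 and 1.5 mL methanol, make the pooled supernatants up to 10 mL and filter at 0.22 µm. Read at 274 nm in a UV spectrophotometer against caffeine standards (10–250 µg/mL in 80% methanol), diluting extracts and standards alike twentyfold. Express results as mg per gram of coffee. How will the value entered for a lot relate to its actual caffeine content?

The entered value will substantially overstate the caffeine content, possibly by twofold or more as a rough estimate. Losses on the grounds or filter should be small, because caffeine dissolves readily in hot water and the residue is re-extracted. However, the same solvents extract chlorogenic acids, trigonelline and brown roasting products, which together are more abundant than caffeine and also absorb at 274 nm. The reagent blank contains none of these, dilution leaves their share unchanged, and triplicates simply repeat the bias. The excess varies with species and roast, so no fixed correction will work. Separate the filtered extract by reversed-phase HPLC and quantify the caffeine peak against the standards.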